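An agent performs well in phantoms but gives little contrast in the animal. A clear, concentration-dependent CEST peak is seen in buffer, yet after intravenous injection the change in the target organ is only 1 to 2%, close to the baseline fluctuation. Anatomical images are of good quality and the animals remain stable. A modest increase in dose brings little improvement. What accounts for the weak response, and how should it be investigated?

Most likely, too little agent reaches the organ, since CEST usually needs millimolar tissue concentrations. I would check these in order:

- Delivery may be poor or clearance fast. Confirm the injection, scan dynamically including kidneys and bladder, and assay the tissue. A brief peak favors earlier imaging or infusion.
- Physiological conditions may suppress the signal. Repeat the phantom in plasma at 37 °C and tissue pH, then reoptimize saturation power.
- Tissue magnetization transfer and drift may obscure it. Correct B0, average repeated measurements around the peak and compare with vehicle injection.

The tissue assay is the deciding test, as it separates absent agent from invisible agent. If tolerated doses cannot deliver about a millimolar intact, change the agent or formulation.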